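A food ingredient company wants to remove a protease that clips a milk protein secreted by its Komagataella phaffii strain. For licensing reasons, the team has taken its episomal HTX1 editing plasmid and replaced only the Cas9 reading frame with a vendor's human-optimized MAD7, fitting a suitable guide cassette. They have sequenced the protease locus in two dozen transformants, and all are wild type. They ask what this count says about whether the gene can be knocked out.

A hasty reading would call the protease essential, when the plasmid may hardly edit anything. A mutant colony requires that nuclease be made, enter the nucleus, cut, and leave a surviving cell with a faulty repair. The count reflects all these steps together, so zero cannot identify which failed.

The coding sequence influences production, and the nuclear localization signal governs entry. Swapping only the reading frame retains Cas9's usual SV40 signal, with which human-codon MAD7 rarely edits in this yeast. If the edited fraction p is 0.03, the chance of no mutants among 24 colonies is (1 − p)^24, about half.

Therefore, replace SV40 with the K. phaffii Set7 signal, fused in frame after full-length MAD7 and followed by a stop codon. Copy exactly a coding sequence validated with Set7, or compare several, because human optimizations can differ severalfold. Evidence for this pairing comes from one locus and vector, so check it by targeting GUT1, scoring 40–70 random colonies for poor growth on glycerol, and sequencing several. Then revisit the protease with several guides.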